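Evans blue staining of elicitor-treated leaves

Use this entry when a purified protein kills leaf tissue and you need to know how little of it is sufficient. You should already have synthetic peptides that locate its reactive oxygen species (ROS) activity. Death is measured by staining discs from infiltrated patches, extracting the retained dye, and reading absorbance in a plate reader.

1. Prepare candidates as uncleaved fusions to His-tagged maltose-binding protein (MBP). ROS-active free peptides may leave tissue alive and unstained although their fusions kill.
2. Infiltrate equally, well above the parent protein's half-maximal dose (for example, 1 µM), to avoid underdosing.
3. Include identically purified MBP and full-length fusion to define background and positive staining.
4. Compare the free and fused core, because this effect is documented in only one family.
5. Accept negatives only from mass-verified fusions that repeatedly match MBP while longer ones kill, since a negative peptide cannot exclude its sequence.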